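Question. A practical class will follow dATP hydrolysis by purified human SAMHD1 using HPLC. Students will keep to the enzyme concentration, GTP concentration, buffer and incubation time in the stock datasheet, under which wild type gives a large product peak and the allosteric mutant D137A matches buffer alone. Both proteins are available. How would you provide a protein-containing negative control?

Model answer. The obvious candidate has damaged regulation but an intact active site. Such enzymes may keep some activity, which can become important when they are moved to higher concentrations or more favourable surroundings. Overexpressed in cells, D137A can lower dNTPs part of the way towards wild-type levels. Reports vary, so cellular work calls for a check against a catalytic mutant such as D207N.

Here, however, the protein is going nowhere new. Its concentration, activator supply and reaction time are those at which it is indistinguishable from no enzyme, so nothing magnifies any remainder. Use D137A at the same concentration as wild type, incubate the two side by side, and read its trace as the negative control.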